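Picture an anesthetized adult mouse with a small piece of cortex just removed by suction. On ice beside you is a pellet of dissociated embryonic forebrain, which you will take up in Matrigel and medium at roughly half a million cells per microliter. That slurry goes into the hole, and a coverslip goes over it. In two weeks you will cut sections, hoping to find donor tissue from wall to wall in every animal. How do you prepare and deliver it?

Dilute the Matrigel with four times its volume of cold medium before you resuspend those cells. With typical stock, you get about 2 mg/mL of protein. Some of you will object that a firm gel needs three or four, and you will want extra for insurance. In this setting, extra buys you no safety. At 1:2 or 1:3, grafts tend to come out in assorted sizes, often with spaces between donor and host. At 1:4, the mixture still sets, and the cells usually populate it more evenly. Go on to 1:5 and you should expect less tissue, though perhaps more vessels. We suspect that the walls and the cells themselves lend support, but that remains a guess.

Now rinse until the bleeding ends. Pipette in the cavity's volume, pi times radius squared times depth, and top up by about half a microliter as fluid soaks away. If it is still runny at ten minutes, be patient, because it can take thirty.

The evidence is slim, and not every lab agrees. Write down your lot's protein concentration, try 1:3 through 1:5, and judge the two-week sections yourself, comparing vessels with the opposite hemisphere.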